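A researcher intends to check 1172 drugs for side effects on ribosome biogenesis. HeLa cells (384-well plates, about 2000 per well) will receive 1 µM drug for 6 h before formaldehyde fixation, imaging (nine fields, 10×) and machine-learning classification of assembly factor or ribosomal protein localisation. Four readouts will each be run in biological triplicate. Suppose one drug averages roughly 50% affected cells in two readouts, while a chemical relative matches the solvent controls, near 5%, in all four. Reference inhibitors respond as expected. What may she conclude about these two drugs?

With 1172 drugs and four readouts, some wells will look abnormal through dispensing errors, poor focus or misclassification, so the question is whether such variation could produce either result. Nine fields at 10× should capture hundreds of cells or more per well, putting counting error at roughly one or two percentage points. Handling adds to that, but the gap here is about 45 points. Even one completely aberrant well scoring 100%, averaged with two at 5%, would give only about 37%. Large errors would have to strike the same drug in several independent replicates and in two readouts, which is not a credible chance event even in a library this size.

For noise to hide a similar effect of the relative, it would have to pull the score down to baseline repeatedly, while the reference inhibitors were being detected normally. A shift of a few points could be missed, but a response near 50% would not be.

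She may therefore call the first drug a clear hit that disturbs the localisation of two ribosome biogenesis markers. It merits a dose series and pre-rRNA analysis to locate the affected step, since localisation alone does not identify its target. The relative has no detectable effect in these four readouts at 1 µM for 6 h in HeLa cells. Despite their chemical similarity, the two drugs really do differ under these conditions.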